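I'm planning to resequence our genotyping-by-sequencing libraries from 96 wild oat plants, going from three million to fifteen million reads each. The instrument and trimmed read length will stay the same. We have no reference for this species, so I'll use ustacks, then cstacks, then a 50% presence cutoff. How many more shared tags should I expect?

Mixing runs often raises fears of incompatible reads, but your instrument and read length are unchanged. The doubtful assumption is that more input to a clustering procedure must give more output. Extra observations bring extra erroneous variants, and software that rejects complicated groups may then reject its best-sampled ones.

That is only a proposed explanation for what cstacks does, but it can silently lose most shared tags, and its yield can fall as reads are added. So I can't promise you any increase. You might get fewer tags and wrongly blame the libraries. The evidence comes from a few plants and older releases, so test your own installation.

Extract each plant's ustacks consensus sequences, put the sample identifier in every name, and pool them as a FASTQ file with uniform high qualities. Merge these with ustacks at `-m 1`, starting with `-M 1` if your oats are low-diversity inbreeders. Keep clusters containing at least 48 distinct plants. Run both merges on subsampled reads as well: a sound one should climb to a plateau, and the new one should recover nearly all the shared cstacks tags. Finally, run blastn all-against-all and keep one tag from each group at least 98% identical before you align, or alleles will draw reads separately and their SNPs will go uncalled.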